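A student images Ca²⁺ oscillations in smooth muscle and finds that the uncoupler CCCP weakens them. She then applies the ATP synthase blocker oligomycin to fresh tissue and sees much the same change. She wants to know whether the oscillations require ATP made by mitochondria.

Test both drugs with a mitochondrial antioxidant, and measure reactive oxygen species (ROS), before crediting ATP.

**Why is agreement between the drugs insufficient?** Oligomycin can inhibit through ROS, resembling CCCP without sharing its mechanism.

**What should she compare?** She should compare inhibition (1 − after/before), total ROS and superoxide for vehicle and each drug, with and without 10 µM MitoTEMPO.

**What would relief of only oligomycin's inhibition mean?** It would implicate ROS, although ATP could still contribute. Evidence across laboratories is inconsistent, so she must check her own tissue.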